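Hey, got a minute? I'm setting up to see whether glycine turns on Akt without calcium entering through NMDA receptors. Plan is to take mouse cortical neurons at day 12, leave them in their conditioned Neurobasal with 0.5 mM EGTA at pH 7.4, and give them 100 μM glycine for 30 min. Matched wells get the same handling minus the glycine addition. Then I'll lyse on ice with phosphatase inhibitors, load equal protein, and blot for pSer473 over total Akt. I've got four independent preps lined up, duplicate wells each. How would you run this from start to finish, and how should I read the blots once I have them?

I'd move the experiment out of Neurobasal, because as planned it can't answer your question. The standard medium contains about 1.8 mM calcium and 400 µM glycine.

EGTA binds calcium one to one, so 0.5 mM leaves roughly 1.3 mM free. I did wonder about its slow binding letting some calcium through, but speed is beside the point when the chelator is saturated. NMDA receptors will still carry calcium. Your addition also only raises glycine from roughly 400 to 500 µM, when the receptor's glycine site saturates at low micromolar levels. You'll probably see little change, and any increase couldn't be called calcium-independent.

Instead, rinse the neurons gently into warm HEPES-buffered saline with glucose and magnesium, no glycine, no added calcium and about 1 mM EGTA, adjusted to pH 7.4 afterwards. With only trace calcium present, that keeps free calcium in the low nanomolar range, and slow binding won't matter. Allow about 30 minutes to settle, since removing the B27 and its insulin will shift basal Akt, and check that the cells stay attached. Then add 100 µM glycine or vehicle for 30 minutes.

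Run the same pair in calcium-containing saline, and include insulin in the calcium-free buffer to confirm that Akt can still respond. Lyse and blot as planned, keeping each prep on one gel and the signals in the linear range. Average the duplicates and compare paired log pSer473/total Akt ratios, with n = 4.

A consistent rise over vehicle in calcium-free buffer means glycine activates Akt without calcium entry, although it doesn't identify the receptor or exclude release from internal stores. A rise only with calcium present suggests that it needs extracellular calcium, provided the insulin control worked. If insulin fails too, the negative result tells you nothing about glycine.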